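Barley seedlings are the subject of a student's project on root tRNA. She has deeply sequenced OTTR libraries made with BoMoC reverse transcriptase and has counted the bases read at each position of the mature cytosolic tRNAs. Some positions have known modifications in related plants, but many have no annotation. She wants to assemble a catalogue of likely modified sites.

Most people would first accept everything above 5% mismatch.

**Question 1. What would that do to her catalogue?**

It would probably add many false G and C entries. With this library chemistry, those bases have more background than A and U, often beyond 5%.

**Question 2. Would a separate significance test for each base be enough?**

No. Some unmodified sites are consistently noisier than others, and deep sequencing detects that difference. She should test against each base's upper-quartile rate and require Benjamini–Hochberg adjusted p < 0.05, but the rate threshold must vary too. Confident calls need more than 10% for G/C and more than 5% for A/U. Significant sites falling short remain moderate-confidence candidates.

**Question 3. Can she trust those numbers in barley?**

They are only starting values, chosen empirically in archaea under one protocol. She should plot each base's rates logarithmically, distinguishing known modifications from other positions, and lift any threshold that much of the background exceeds. Strong expected signals, such as m¹G37, should still be recovered.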